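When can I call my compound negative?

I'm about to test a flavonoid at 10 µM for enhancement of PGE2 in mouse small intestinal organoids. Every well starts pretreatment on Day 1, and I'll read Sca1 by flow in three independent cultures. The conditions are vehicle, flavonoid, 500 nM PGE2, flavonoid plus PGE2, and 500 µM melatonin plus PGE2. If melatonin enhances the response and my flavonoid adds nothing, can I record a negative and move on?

Yes, you can. The false negative to watch for in this assay comes from letting organoids establish before pretreatment. Melatonin enhances the Sca1 response when added on Day 1, but that effect is absent when it is added on Day 3. PGE2 alone keeps working, so people who dose late can be reassured by their control while overlooking an enhancer.

You are already pretreating on Day 1, so late dosing cannot account for your result. Your controls are the same age as the test wells, and a working melatonin reference would show that those very cultures can reveal enhancement.

Analyze it in the ordinary way. Within each culture, take the vehicle's Sca1+ percentage away from the flavonoid, PGE2 and combination percentages. Then ask whether the combination's increase is greater than the other two increases put together. If it isn't, and melatonin performs as expected, write down that the flavonoid does not enhance PGE2 at 10 µM with Day 1 pretreatment, and go on to your next compound.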